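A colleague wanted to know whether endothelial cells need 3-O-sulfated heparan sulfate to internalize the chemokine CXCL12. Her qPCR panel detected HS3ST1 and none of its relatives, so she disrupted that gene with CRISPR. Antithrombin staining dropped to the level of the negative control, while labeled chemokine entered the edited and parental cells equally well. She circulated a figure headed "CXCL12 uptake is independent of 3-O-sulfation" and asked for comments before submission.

The heading claims more than the experiment shows. Antithrombin detects only some 3-O-sulfated motifs, and an undetectable transcript does not guarantee an absent product. Both controls can therefore pass while most of the modification, perhaps three-quarters, remains. That estimate rests on little evidence, so she needs her own measurement.

For now, the heading should read, "CXCL12 uptake does not require HS3ST1-dependent, antithrombin-binding heparan sulfate." The legend should say that other 3-O-sulfated structures were not tested.

To learn what was removed, she should protease-digest about four million cells per genotype, add a carbon-13 recovery standard, isolate the chains by anion exchange, and desalt them. Next she should add carbon-13 standards for several 3-O-sulfated motifs, digest with heparin lyases I and II, and add labeled disaccharide standards. After 2-aminoacridone labeling, LC-MS/MS must cover tetrasaccharides as well as disaccharides, because many of these sites resist complete digestion. Each amount equals the native-to-standard peak area ratio times the amount of standard. She can call a structure dispensable only if it disappeared from the knockout.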